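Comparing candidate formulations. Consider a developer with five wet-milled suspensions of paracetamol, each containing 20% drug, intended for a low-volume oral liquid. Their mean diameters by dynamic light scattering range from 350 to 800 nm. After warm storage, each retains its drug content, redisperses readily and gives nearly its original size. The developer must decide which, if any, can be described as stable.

None can yet be so described, because crystal growth has not been assessed. In a drug with appreciable solubility, the smallest crystals dissolve and deposit on larger ones, a process called Ostwald ripening. Fine milling and warmth both encourage it. The resulting large crystals may be too sparse, or settle too quickly, to register in light scattering. Drug content is unaffected, and the sediment may still redisperse.

The deciding test is optical microscopy. Fresh, redispersed samples are viewed undiluted at 200× and 500×, without letting the slide dry. Needles longer than 2 µm constitute failure, and similar growth in another crystal shape deserves the same concern. Passing batches are sealed, held for ten days at room temperature and 40 °C, and viewed again. Selection is confined to those that remain clear, even if they are the coarsest.

Evidence for any particular safe diameter is thin, so size cannot replace inspection. The chosen formulation should be checked on independent preparations and in the finished liquid, and its shelf life requires longer testing.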